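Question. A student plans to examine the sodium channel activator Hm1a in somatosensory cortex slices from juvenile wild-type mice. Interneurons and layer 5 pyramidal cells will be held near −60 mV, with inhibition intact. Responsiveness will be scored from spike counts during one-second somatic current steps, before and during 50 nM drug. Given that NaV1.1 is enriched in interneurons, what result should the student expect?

Model answer. The design judges a whole cell by forcing its output stage. Whenever a signal is introduced after the place where it would ordinarily be amplified, altered amplification may go unseen. An average taken under sustained drive may also barely register a small shift that would transform an all-or-none response near its threshold.

Current delivered to the soma probably misses the dendritic boosting of synaptic input, and the one-second count is the insensitive average. The student could therefore find little change in either cell type and underestimate responsiveness. Flat pyramidal counts would be especially misleading, because they would seem to confirm selectivity for interneurons. In juvenile mouse CA1, Hm1a raises single-shock spike probability in wild-type pyramidal cells as well as oriens interneurons, despite intact inhibition. That is grounds to suspect a hidden cortical response, though it does not establish one.

To find out, the student should evoke spikes synaptically at about 50% probability. Place an electrode on an excitatory input pathway and adjust it, cell by cell, until ten stimuli at 1 Hz produce four to six spikes. Leave the intensity untouched, apply the drug and repeat. Test both cell types as possible responders, looking for a group increase in spike probability beyond that in time-matched vehicle controls.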